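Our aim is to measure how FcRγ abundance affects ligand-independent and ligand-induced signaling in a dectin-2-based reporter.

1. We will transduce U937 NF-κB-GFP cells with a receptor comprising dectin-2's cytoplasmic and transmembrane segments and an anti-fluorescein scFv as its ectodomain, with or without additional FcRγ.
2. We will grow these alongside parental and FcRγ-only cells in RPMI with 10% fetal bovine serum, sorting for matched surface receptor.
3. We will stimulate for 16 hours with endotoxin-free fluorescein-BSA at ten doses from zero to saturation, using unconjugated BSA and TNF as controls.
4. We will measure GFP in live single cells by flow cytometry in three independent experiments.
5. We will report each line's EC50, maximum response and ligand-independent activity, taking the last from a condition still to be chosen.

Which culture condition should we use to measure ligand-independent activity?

GFP will accumulate after anything that activates NF-κB, so I need to know whether a well without fluorescein-BSA still contains something that engages this receptor. With intact dectin-2, I would worry about mannose-rich glycans on serum proteins or neighboring cells, which could make ligand-driven signaling look spontaneous. But step 1 replaces the ectodomain with an scFv. The carbohydrate-binding domain is gone, and that concern goes with it.

Could the scFv find something of its own in the medium? Neither RPMI nor serum contains fluorescein. Phenol red and riboflavin bear a loose resemblance to it, but even if they bound weakly, they are small, monovalent molecules, and I would not expect them to cluster receptors. Their optical contribution should also be minor in flow cytometry, and shared by the parental cells.

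Serum could raise NF-κB activity through trace endotoxin or growth factors, but the parental line experiences those too. A more specific possibility is that extra FcRγ increases signaling through its endogenous partners in U937, such as FcγRI. That would look like an effect of FcRγ abundance on the chimera, except that it should also appear in the FcRγ-only line, which is already included. FcRγ could also bring more chimera to the surface, and sorting for matched surface receptor addresses that.

I see no benefit, then, in serum-free medium or a special washout. There is no likely activating ligand to remove, and 16 hours without serum could change viability and basal NF-κB activity, leaving a baseline that no longer belongs to the dose curves. Unconjugated BSA remains a useful carrier control, though I expect it to match untreated cells because 10% serum already supplies abundant albumin.

I would use the zero-dose wells in ordinary RPMI with 10% fetal bovine serum, cultured for the same 16 hours. Ligand-independent activity is the GFP in receptor-only cells above parental cells, and in receptor-plus-FcRγ cells above FcRγ-only cells. I am confident that the outline already contains the condition you need.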